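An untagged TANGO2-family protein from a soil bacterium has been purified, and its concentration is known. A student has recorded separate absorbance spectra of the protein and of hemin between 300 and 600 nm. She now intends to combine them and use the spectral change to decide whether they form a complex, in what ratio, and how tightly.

Begin with what produces the signal. Let P and H be total protein and heme, and C the concentration of a 1:1 complex. For path length l, the buffer-corrected absorbance is

A = l[εP(P − C) + εH(H − C) + εC C].

Subtracting the buffer-corrected absorbances of protein alone and hemin alone leaves

ΔA(t) = lΔεC(t), where Δε = εC − εP − εH.

The signal therefore counts only complex formed by time t. In this family, ferric hemin can take more than four hours to produce a Soret peak, while dithiothreitol (DTT) can make it emerge earlier and grow larger. An early zero cannot exclude binding, and a quick titration repeats that error at every concentration. Time and reductant must be tested first.

1. Combine 10 µM protein with 10 µM hemin from fresh DMSO stock in 50 mM Tris-HCl, pH 7.9, 150 mM NaCl, with and without 5 mM fresh DTT.
2. Start both single-component controls simultaneously in each condition. DTT can change heme in air, so the subtraction requires equal ages.
3. Hold everything at 20 °C in darkness, scanning at zero, 30 minutes, and every hour for six hours.
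4. Plot ΔA near 412 nm, and select the better condition and its plateau time.
5. Incubate separate tubes containing 10 µM protein and 0–30 µM hemin accordingly, with matching controls.

At equilibrium, Kd = (P − C)(H − C)/C. Setting S = P + H + Kd gives C² − SC + PH = 0. Taking the smaller root yields the equation to fit:

ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P).

Saturation near 10 µM suggests one heme per protein. Call Kd apparent, since DTT may reduce iron, coordinate it, or reduce cysteines. Confirm binding independently and include a nonbinding protein. Evidence for the delay comes largely from one homolog, so let the measured plateau set the wait.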